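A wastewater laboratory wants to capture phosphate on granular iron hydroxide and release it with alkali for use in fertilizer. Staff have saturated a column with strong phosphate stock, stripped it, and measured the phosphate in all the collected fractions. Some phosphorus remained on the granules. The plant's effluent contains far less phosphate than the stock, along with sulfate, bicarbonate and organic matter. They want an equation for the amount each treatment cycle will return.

Start with how the measurements arise. A portion of feed with volume ΔV carries C₀ΔV of phosphate into the column and CΔV out. Adding the differences and dividing by sorbent mass m gives the uptake:

q = Σ(C₀ − C)ΔV/m.

If stripping releases an amount n, the residue per gram is r = q − n/m. Recovery is therefore

R = n/(qm) = 1 − r/q.

The stock experiment supplies one pair of values for r and q. Reusing its recovery assumes that r/q is constant, while subtracting its residue from a new loading assumes that r is constant. The mass balance guarantees neither. Both quantities develop during loading, when concentration and competing solutes determine which sites phosphate occupies. A site that is hard to empty need not fill first.

Iodate on hydrous zirconium oxide shows how much this can matter. Concentrated pure feed leaves up to about a fifth of the load resistant to alkali, whereas more dilute feed containing sulfate gives a smaller load that strips almost completely. Sulfate may block the resistant sites, although that mechanism is unproven. A constant fraction then understates recovery, and a constant residue can predict almost none.

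Phosphate on iron hydroxide may behave differently, so both terms need measuring under service conditions.

1. Feed fresh granules the actual effluent at its usual pH and the planned contact time, until outlet phosphate settles at the inlet value.
2. Calculate q, keeping any negative terms, which represent phosphate displaced from the bed.
3. Rinse briefly, apply the intended alkali until release is negligible, and total the released phosphate to obtain n and R.
4. Check any deficit by analyzing the solid for phosphorus.
5. Recondition as the supplier directs and repeat for several cycles, listing the first separately.

The expected return from a bed of mass M is MqR, with both q and R taken from these effluent runs.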